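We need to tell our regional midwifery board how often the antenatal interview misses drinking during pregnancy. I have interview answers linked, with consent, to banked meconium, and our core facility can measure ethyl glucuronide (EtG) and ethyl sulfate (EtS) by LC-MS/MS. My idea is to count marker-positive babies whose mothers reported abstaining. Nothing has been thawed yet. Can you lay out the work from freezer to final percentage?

Your percentage depends on classifying specimens near the cutoff correctly, so settle the cleanup first. Eluting a cartridge with ammonia in methanol looks excellent with standards, but meconium interferences come along and can distort those calls. Going straight to 5% formic acid in methanol also releases impurities with EtG. Ask the facility to separate them as follows, with solutions freshly mixed by volume.

Homogenize 200 mg meconium and deuterated standards in 0.5 mL methanol. Add a full 1 mL acetonitrile, since less lowers recovery, and centrifuge. Condition a 100 mg aminopropyl silica cartridge with 1 mL methanol followed by 1 mL of 1% aqueous formic acid. Apply the supernatant, discard a 1 mL methanol wash, and pull vacuum for three minutes.

The next three operations matter most, and their order must stay fixed.

1. Pass 1 mL of 5:95 ammonium hydroxide (25% stock)/acetonitrile and save it. In this solvent, EtS elutes while EtG and the interferences stay put.
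2. Pass 1 mL of 1% formic acid in methanol, then 1 mL methanol, and discard both. Coming after ammonia, the weak acid removes interferences and leaves EtG. Dry for three minutes.
3. Pass 1 mL of 3% formic acid in methanol and save this EtG fraction separately.

Take each fraction to dryness under nitrogen at 50 °C before combining, because wet mixing produces signal-suppressing ammonium formate. Reconstitute in 100 µL of 0.1% aqueous formic acid.

Experience across sorbent brands is thin, so measure every fraction from spiked meconium first, and reduce the acid wash if EtG turns up there. Compare blank extract spiked after cleanup (B) with solvent standard (A), using 100 × (B/A − 1). This matrix effect can still exceed ±20%, so calibrate in blank meconium.

Finally, apply cutoffs chosen in advance and report, with a confidence interval, the share of marker-positive births in which the interview recorded no drinking.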